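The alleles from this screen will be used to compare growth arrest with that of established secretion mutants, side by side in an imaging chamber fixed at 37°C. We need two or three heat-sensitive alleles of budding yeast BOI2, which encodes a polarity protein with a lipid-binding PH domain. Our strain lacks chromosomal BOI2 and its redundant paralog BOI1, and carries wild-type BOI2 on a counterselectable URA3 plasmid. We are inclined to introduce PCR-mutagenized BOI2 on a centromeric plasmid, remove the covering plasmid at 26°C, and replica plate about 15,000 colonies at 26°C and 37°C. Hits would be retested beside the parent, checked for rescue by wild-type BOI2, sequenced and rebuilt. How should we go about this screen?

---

A hit will be a patch that grows at 26°C and fails at 37°C. We want that to mean that a change in Boi2 disables its essential function under the conditions used for imaging. The temperatures already agree, since we select at the 37°C the chamber imposes, so the main assumption is that the failure belongs to the BOI2 allele.

A chromosomal heat-sensitive mutation or a poor replica transfer could give the same empty patch. Retesting beside the parent removes transfer failures and shows whether the background tolerates 37°C. Rescue by wild-type BOI2 ties the defect to Boi function, and rebuilding separates the sequenced changes from anything else the isolate acquired. A false hit is very unlikely to pass all three.

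Redundancy could instead hide real hits, but BOI1 is deleted and the covering plasmid is removed before the temperature test. Null alleles die at that step, leaving versions that work at 26°C. An occasional suppressor or recombinant that regains wild-type sequence would grow at both temperatures and simply be passed over. Centromeric plasmids vary a little in copy number, which may mask marginal alleles, but that favors the tight ones we want.

Yield is less certain, because Boi2 is large and its essential activity lies mainly in the C-terminal region containing the PH domain. Many mutations will therefore do nothing. Still, a folded domain is a good target for destabilizing substitutions, and even one useful allele per thousand viable colonies would give about fifteen. That rate is only illustrative, but it could be five times lower and still give about three. Colony growth also does not tell us how quickly cells arrest, though that is something the imaging will measure, and several alleles will help distinguish shared behavior from individual quirks.

The plasmid shuffle suits this purpose and has a good chance of supplying the alleles. Let us run it as proposed, from mutagenesis through to the rebuilt strains.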